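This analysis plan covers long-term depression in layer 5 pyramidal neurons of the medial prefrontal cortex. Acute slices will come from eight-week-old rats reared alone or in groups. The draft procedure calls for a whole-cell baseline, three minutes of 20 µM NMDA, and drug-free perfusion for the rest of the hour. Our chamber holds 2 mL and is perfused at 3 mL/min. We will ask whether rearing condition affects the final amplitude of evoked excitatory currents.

Nothing in the draft ends NMDA action except dilution. The fraction left in a well-mixed bath is exp(−flow × time/volume), so this chamber needs two minutes for 95% exchange, and tissue clears more slowly. Residual agonist, together with relief of magnesium block, probably explains why some neurons stay depolarized permanently after washout. Excluding them could distort the rearing comparison. We will therefore terminate induction with the antagonist APV.

**Revised procedure.** All solutions will use carbogenated artificial cerebrospinal fluid (ACSF) at 32°C and 3 mL/min, containing 125 mM NaCl, 25 mM NaHCO₃, 1.25 mM NaH₂PO₄, 3 mM KCl, 25 mM glucose, 2 mM CaCl₂, 1.3 mM MgCl₂ and 1 mM sodium ascorbate.

1. Prime separate ACSF, NMDA and APV lines, and equalize their delays.
2. Collect the baseline, then deliver 20 µM NMDA for three minutes.
3. Deliver 100 µM APV for five minutes, with no intervening rinse.
4. Complete the hour in ACSF.

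**Comparisons.** Each rearing group will include time-matched cells given only the APV step. Depression will be the baseline-normalized change beyond that in these controls. Any spike measurements will be treated likewise, because threshold and upstroke drift during long recordings. Additional cells will receive APV throughout induction to test receptor specificity. NMDA receptor responses will not be analyzed while antagonist remains.

**Pilot criteria.** Neurons should fire for a few minutes and then settle near their original potential, whereas control potentials should hold steady. We will report failures to repolarize in every group. If they recur, we will measure when APV enters the chamber. If depression is absent, we will look for premature delivery or carryover.

**Uncertainty.** These conditions come from mouse CA1, where currents fall by roughly a third. The evidence on cell loss is qualitative, and the contributions of APV, ascorbate and magnesium have not been separated. Both recovery and depression must be confirmed in rat cortex before the main study.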